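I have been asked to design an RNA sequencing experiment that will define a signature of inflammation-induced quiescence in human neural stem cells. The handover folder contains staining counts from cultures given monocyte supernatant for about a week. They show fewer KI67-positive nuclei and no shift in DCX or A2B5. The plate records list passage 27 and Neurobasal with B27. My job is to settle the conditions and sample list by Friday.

Counts like these arise from both the secreted signal and the recipient cells' ability to answer it. In Neurobasal/B27, division can slow while a differentiation response stays hidden. By passage 27, the glial response may also be gone and the neuronal one weakened. I could therefore get this exact pattern from a supernatant that promotes differentiation, and my signature would carry the wrong name.

I need to do the following before booking any sequencing.

1. Above all, I will thaw cells below passage 10 and assay them in KnockOut DMEM/F-12 with 2% B27, beside sister wells in Neurobasal/B27. NESTIN, SOX2 and good spheres would not vouch for the older stock.

2. I will condition serum-free StemPro neural medium with one million monocytes per millilitre for 48 hours and check viability. Neurobasal/B27 compromises monocyte survival, and RPMI with 10% serum suppresses differentiation by itself.

3. I will split each batch between the bases at 5%, 12.5% and 25% for eight days. Every dose gets a cell-free control incubated the same way, and each base gets a known differentiation inducer.

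4. I will count all three markers in independent repeats and fit percent positive ~ conditioning × basal medium × dose + (1 | experiment). Multiple donors call for a donor effect, and including the old cells calls for conditioning × passage. I must read the interactions, since similar averages can hide different responses.

5. I will choose the sequencing medium by its inducer response and replicate consistency.

These settings rest on exploratory work in a single line, so ours may differ. Quiescence remains a candidate if young cells stay flat across bases where the inducer works. For Friday, I will describe the existing counts as specific to their medium and passage, with masking still possible.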